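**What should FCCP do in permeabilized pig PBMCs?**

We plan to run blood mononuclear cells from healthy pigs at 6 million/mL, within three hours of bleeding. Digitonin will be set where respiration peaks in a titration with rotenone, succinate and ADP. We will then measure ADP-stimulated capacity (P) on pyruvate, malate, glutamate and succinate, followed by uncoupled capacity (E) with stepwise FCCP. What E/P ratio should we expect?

**Best answer**

Weak signal is the usual fear with blood cells, but 6 million/mL should give you enough. I would look instead at how you choose a dose on one readout and then rely on it for another. A peak identifies the best dose for the rate being watched. It cannot show whether that dose impairs something measured later.

Your titration watches succinate respiration with ADP, and never tests E. In human PBMCs, this curve is biphasic and peaks at too much digitonin, so that E falls below P in the full protocol. Nobody has established why. I suspect you will also get a ratio below 1, which could be mistaken for a trait of pigs, although true electron transfer capacity cannot be less than the respiration it just supported.

To find out, run the full protocol in separate chambers at single doses below the peak. The human series of 2, 3, 4, 5 and 6 µg/million cells is a reasonable starting point. Allow about 15 minutes before ADP, omit oligomycin, and avoid overshooting FCCP. Too little digitonin should underestimate P, while too much should lower first E and then both. In human cells you would choose the dose where E and P are about equal and both high. Pig cells might have real excess capacity, so if E stays above P once P has levelled off, don't add digitonin to close the gap.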